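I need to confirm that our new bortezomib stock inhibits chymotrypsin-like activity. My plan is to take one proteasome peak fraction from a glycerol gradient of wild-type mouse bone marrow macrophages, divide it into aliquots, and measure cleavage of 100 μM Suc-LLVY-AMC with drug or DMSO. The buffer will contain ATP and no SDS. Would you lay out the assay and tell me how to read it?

Your paired assay is the right one. Trouble with these fractions comes when normal cleavage is used to infer that PA28α/β and LMP7 are present. Constitutive PA28 loss barely shows, and the consequences of LMP7 loss differ among labs, so that question calls for blots and knockouts tested in one's own preparation. Your aliquots all come from a single fraction and share the same composition. You are asking about cleavage itself, which you can read directly.

1. Mix the fraction gently, keep it on ice, and dispense equal volumes into a black plate containing your assay buffer. Use at least three wells per condition.

2. Add bortezomib to one set. A final concentration of 1 μM is ample for a simple inhibition check. Give the other set the same final DMSO concentration, keeping it at or below 1%.

3. Prepare blanks for both conditions, replacing the fraction with gradient buffer of matching glycerol content.

4. Cover the plate and preincubate for 30 minutes at 37 °C to let the drug bind.

5. Add Suc-LLVY-AMC to 100 μM in every well. Follow fluorescence for about 30 minutes, with excitation near 380 nm and emission near 460 nm.

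6. Fit slopes over the same linear interval and subtract the corresponding blank slopes. The DMSO wells should rise clearly above background. If they don't, get an active fraction before judging the drug.

7. Calculate percent inhibition as 100 × (1 − corrected drug slope / corrected DMSO slope).

A working stock should remove most of the activity. If inhibition is weak, make a fresh dilution and repeat beside a trusted proteasome inhibitor to distinguish a stock problem from an assay problem. If the treated wells are nearly flat while the DMSO wells climb steadily, conclude that your bortezomib inhibits the fraction's chymotrypsin-like activity.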